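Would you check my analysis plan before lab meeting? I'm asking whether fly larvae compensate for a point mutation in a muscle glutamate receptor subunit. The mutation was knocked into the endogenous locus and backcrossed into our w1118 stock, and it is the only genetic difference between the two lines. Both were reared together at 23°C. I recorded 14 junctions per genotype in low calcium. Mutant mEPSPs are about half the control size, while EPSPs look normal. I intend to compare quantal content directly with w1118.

Your comparison is the right one. Wild type becomes a misleading reference when experimental larvae carry a muscle Gal4 driver, which can shrink minis and raise release by itself, particularly after rearing near 30°C. Your lines differ only by the knock-in, so w1118 supplies the proper baseline.

For each junction, divide mean EPSP by mean mEPSP. Compare the two genotypes on miniature amplitude, evoked amplitude and quantal content, reporting confidence intervals and accounting for junctions that came from the same larva. Then express the mutant means relative to w1118. With quantal size at one-half, complete compensation predicts about twice the quantal content and an unchanged EPSP. A smaller increase would indicate partial compensation.

Make the routine checks that resting potential and input resistance are similar, and that the smaller minis remain clear of the noise, since missing small events inflates their mean. If those checks hold, report that increased release compensates for the mutation. Your larvae were already reared cool, so there is no reason to repeat the experiment at a lower temperature.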